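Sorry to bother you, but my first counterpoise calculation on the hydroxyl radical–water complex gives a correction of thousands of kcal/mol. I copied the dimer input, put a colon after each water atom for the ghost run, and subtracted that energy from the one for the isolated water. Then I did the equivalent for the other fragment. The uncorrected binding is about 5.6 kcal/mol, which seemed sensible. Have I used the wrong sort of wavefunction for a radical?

Your wavefunction is probably fine, since 5.6 kcal/mol is sensible. The fragments look swapped: in ORCA, a colon turns that atom into a ghost, so marking the water atoms gives you the energy of OH, which you then subtracted from water.

Pair the runs this way, keeping every fragment at its geometry in the complex:

- For OH, put colons on the water atoms and use charge 0, multiplicity 2. Subtract this energy from that of OH alone.
- For water, put colons on the OH atoms and use charge 0, multiplicity 1, changing the doublet setting copied from the dimer. Subtract this from water alone.

Each difference should be small and positive. Their sum, typically a few tenths to about 1 kcal/mol with a triple-zeta basis, reduces your binding energy.

The swap alone gives two terms of roughly 400 to 450 kcal/mol with opposite signs, which cancel when added, so a total in the thousands suggests a second slip. Check the four raw energies: water should be around -76.0 to -76.5 hartree and OH around -75.4 to -75.8, with ghosts changing each by a few millihartree at most. If those look right, check your signs and multiply by 627.51 only once. Otherwise, check the colons, charge and multiplicity in the odd run, and that you read its final energy.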